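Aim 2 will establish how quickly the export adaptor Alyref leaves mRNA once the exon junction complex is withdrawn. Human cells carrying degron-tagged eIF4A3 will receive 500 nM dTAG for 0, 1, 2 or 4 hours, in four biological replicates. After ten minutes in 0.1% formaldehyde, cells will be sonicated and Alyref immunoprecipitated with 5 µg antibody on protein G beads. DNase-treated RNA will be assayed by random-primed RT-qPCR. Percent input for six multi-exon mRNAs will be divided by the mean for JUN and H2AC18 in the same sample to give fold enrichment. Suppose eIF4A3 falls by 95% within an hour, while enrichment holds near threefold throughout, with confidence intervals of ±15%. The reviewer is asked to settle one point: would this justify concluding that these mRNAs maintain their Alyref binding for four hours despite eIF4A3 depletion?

We should first ask whether the experiment could have seen Alyref leave. Poor depletion would explain a flat line, but 95% of eIF4A3 is gone within an hour, leaving three more hours for a response. A protected residue on RNA is possible, though that would affect our explanation of persistent binding more than the observation itself. Noise is not the obstacle either, since intervals of ±15% would readily expose a fall from threefold towards one.

Could Alyref have rebound RNA after lysis? Light fixation does not exclude that, but crosslinking and dilution into lysate both work against it, and nothing here points to it. DNase treatment deals with genomic DNA, and random priming avoids dependence on poly(A) tails. Dividing by input also allows for changes in transcript abundance.

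That brings us to the second division. JUN and H2AC18 are intronless, so they look like natural negative controls for a complex deposited by splicing. But we are precipitating Alyref, which also binds intronless and histone mRNAs, through routes including the cap-binding complex and 3′ end factors. Our denominator can therefore contain real Alyref binding, and nothing establishes that it stays constant when mRNA processing is disrupted throughout the nucleus.

Suppose, for illustration, that the targets start at 3% of input and the references at 1%. If they fall to 0.6% and 0.2%, we have lost 80% of the recovery and still calculate threefold enrichment. We cannot say that such a shared loss occurs, but the readout would look identical if it did, however tight the intervals.

So we can say with confidence that the conclusion is not justified as proposed. The result would show only that Alyref's preference for these six mRNAs over the two references is preserved. To claim maintained binding, we should require that each transcript's own percent input holds steady, with recovery calibrated by a fixed spike of crosslinked cells from another species whose Alyref the antibody recognises.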